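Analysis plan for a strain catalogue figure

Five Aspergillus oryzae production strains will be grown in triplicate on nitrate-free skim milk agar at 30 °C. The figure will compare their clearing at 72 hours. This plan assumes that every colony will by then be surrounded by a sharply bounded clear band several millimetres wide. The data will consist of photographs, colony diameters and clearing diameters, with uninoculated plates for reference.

Plates will be scored at 72 hours, immediately on removal from the incubator. Direct scoring can underrate A. oryzae when mycelium has covered the halo, and a 7-day hold at 4 °C is a usable option in that circumstance. Here every clearing boundary lies well outside its colony, and the endpoint is that day's clearing. A halo measured after a further week could not be reported as a 72-hour result.

For each plate, two perpendicular diameters will be averaged for the colony and two for the clearing. Band width will be calculated as (clearing diameter − colony diameter) / 2. The person measuring will work from coded plates, using the uninoculated agar as the standard for opacity.

The figure will show individual plate values and strain means for all three quantities, so that readers can distinguish a large colony from a wide band. Its caption will specify the medium, temperature and time, and will describe the values as plate clearing without converting them to enzyme units. The 72-hour measurements will be final.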